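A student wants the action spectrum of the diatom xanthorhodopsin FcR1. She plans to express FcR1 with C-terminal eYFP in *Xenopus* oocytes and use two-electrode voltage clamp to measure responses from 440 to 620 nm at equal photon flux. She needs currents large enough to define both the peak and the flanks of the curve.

**1. Why might every wavelength look ineffective?**

Directly fused eYFP suppresses FcR1's photocurrent severely or entirely. Unmodified protein is also unreliable, yielding tiny currents or none.

**2. How can she keep both fluorescence and current?**

She should insert the Kir2.1 trafficking signal before eYFP. This rescues current, especially when combined with an N-terminal targeting leader.

**3. What should precede the wavelength scan?**

She should test untagged, directly tagged and Kir2.1-containing versions sharing that leader at 530 nm, in one retinal-supplemented batch with a known pump. She should then scan whichever gives strong, reproducible responses.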